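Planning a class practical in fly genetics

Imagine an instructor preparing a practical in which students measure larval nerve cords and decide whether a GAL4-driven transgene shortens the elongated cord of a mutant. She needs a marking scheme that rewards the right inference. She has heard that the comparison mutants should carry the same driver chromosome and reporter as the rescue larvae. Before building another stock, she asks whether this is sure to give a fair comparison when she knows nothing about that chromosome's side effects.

Yes, it is. A driver chromosome can worsen a mutant phenotype, but when both groups carry it and the same reporter, the comparison holds whatever causes the worsening. With driverless mutants as the reference, added length and rescue could cancel, and students could earn marks for calling an active transgene inactive.

She should supply stage-matched homozygous mutants with one driver copy and the reporter, with and without the rescue transgene. Full marks should go to students who subtract the rescue group's mean length from the driver-only mean and argue from that difference and its confidence interval.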